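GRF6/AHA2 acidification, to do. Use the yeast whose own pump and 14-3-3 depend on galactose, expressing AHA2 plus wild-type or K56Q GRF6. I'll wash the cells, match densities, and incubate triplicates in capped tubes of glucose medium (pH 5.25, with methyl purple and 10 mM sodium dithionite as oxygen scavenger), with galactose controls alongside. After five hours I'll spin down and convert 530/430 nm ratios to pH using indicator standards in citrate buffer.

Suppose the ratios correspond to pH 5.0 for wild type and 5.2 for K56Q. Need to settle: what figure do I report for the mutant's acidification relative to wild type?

Let's start with the tempting arithmetic. We have drops of 0.25 and 0.05 pH units, making the mutant 20% of wild type, or about 16% by free proton concentration. If that is wrong despite tidy controls, where did we go astray? We assumed that the dye in our tubes behaves like the dye in citrate.

Methyl purple owes its pH response to methyl red, an azo dye, mixed with a blue screening dye. Dithionite readily cleaves azo bonds to give essentially colourless amines. We have 10 mM reductant against roughly tens of micromolar dye. Dissolved oxygen, at about 0.25 mM, consumes little of it, and although headspace air and decomposition remove more, dye reduction is fast. We should expect extensive, irreversible bleaching, after which the 530/430 ratio largely reflects medium and residual colour. Dithionite oxidation also generates acid and sulfite species, so even the true pH can move independently of AHA2.

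Would our controls tell us? The citrate standards contain no dithionite and will look perfect. The galactose tubes could agree simply because they are equally bleached. Any leftover ratio can still be converted into a plausible pH, and the error won't cancel between strains.

So we have no defensible figure to report from these readings. We can confirm the problem with spectra and electrode readings of cell-free medium with and without dithionite. Then we repeat without it, flushing with nitrogen if needed, and compare blank-corrected acidification using an electrode or indicator added to the cleared supernatant and calibrated in the same medium.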